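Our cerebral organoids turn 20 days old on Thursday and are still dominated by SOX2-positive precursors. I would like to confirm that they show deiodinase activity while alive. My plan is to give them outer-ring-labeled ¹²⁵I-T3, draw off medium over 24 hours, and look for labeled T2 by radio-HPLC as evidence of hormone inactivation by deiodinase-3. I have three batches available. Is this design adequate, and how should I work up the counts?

Yes, it is adequate. At this age, medium misleads when the substrate is T4 and the target is deiodinase-2, because newly made T3 may never appear outside the cells. That measurement calls for a sonicate. You are supplying T3 and following T2, which young organoids do release, so keep them intact.

Set up several matched pools per batch with equal volumes and T3 concentrations, using freshly purified tracer. Run organoid-free wells in parallel. Take small samples at several times, add two volumes of cold methanol, centrifuge, and dilute the supernatant in 20 mM ammonium acetate for HPLC. Measure tissue protein at the end.

Within the linear interval, multiply the blank-subtracted fraction of counts in T2 by the total pmol T3 supplied, then divide by mg protein and hours. Do not double the result, since inner-ring deiodination leaves the outer-ring label on the product. Average the pools for each batch, and bear in mind that the rate reflects T3 uptake as well as enzyme activity.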